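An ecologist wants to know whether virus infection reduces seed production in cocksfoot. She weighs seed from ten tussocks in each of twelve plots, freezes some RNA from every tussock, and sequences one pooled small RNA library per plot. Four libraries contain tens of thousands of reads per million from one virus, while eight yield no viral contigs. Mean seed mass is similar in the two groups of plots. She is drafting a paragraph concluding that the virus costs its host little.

**1. Has she compared infected plants with uninfected ones?**

She cannot tell. A strong library establishes only that at least one tussock is infected. A blank one can come from a mostly infected plot, because viral small RNA output depends on silencing activity as well as virus abundance. Both groups might be equally infected, which would conceal a real cost.

**2. Could she divide a strong signal by ten to show that one infected tussock would have been seen?**

No. That assumes comparable output from every infected plant. Even within a species, pools with similar infection can differ by orders of magnitude, which swamps a tenfold dilution.

**3. What must she do before analysing seed mass?**

She should screen all twelve pools by RT-PCR, particularly the eight without contigs, using primers checked against her assemblies, positive and negative controls, and sequenced products. She should then test each tussock from every pool that amplifies and compare seed mass by individual infection status, accounting for plot. Without those tests, the association between infection and seed production remains undetermined.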